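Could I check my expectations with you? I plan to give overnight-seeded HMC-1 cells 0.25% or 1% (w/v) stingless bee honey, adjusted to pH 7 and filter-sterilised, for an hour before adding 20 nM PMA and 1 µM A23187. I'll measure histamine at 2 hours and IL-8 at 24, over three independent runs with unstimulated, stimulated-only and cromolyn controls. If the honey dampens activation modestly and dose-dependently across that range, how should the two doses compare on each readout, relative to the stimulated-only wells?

Both doses should give less histamine and less IL-8 than the stimulated-only wells, with 1% giving the larger drop. On each readout, the order from highest to lowest would be stimulated-only, 0.25% honey, 1% honey, then unstimulated. With a modest effect, even the 1% wells should stay well above baseline, and the 0.25% wells may be hard to distinguish from stimulated-only in three runs.

I did wonder whether the honey could lower the readings simply by harming the cells. But 1% is 10 g/L, mostly sugar and water, which adds roughly 40 mOsm to a medium of about 300, and the lower dose adds a quarter of that. Cultured cells generally tolerate such a change, and you have dealt with acidity and microbes by neutralising and filtering. Membrane damage would also spill stored histamine, pushing the 2-hour reading up. Toxicity is therefore an unlikely explanation for a modest fall in both mediators at these doses.

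I wouldn't expect the two percentage reductions to match, because early histamine mainly reflects release from existing stores, whereas IL-8 at 24 hours depends on new transcription and synthesis. For each run, subtract the unstimulated value and express the honey wells as a percentage of the stimulated-only response. Both doses should come out below 100% on both readouts, with 1% honey the lower.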